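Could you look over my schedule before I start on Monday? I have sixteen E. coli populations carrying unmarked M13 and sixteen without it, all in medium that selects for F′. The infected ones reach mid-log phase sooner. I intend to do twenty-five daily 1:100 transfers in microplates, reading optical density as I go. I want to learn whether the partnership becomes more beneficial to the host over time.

The main change I would make is to feed in about 1% uninfected ancestral cells at every transfer. As scheduled, you could finish with no detectable M13 in most infected lines, despite their head start and the plasmid selection. Established infections carry fewer phage genomes and shed uninfected daughters, and fresh hosts probably compensate by becoming newly infected.

Each night, raise the ancestor from frozen stock in your experimental medium. Dilute it a hundredfold in the morning, and pipette 2 µl into each new well with 196 µl medium and 2 µl of the preceding culture. Correct that dilution if the undiluted densities differ. Treat all thirty-two populations alike, and report that the design includes immigration and horizontal transmission.

Optical density cannot confirm infection, because rapid growth may continue after the phage has gone. At transfers 5, 10, 15, 20 and 25, place 2 µl of every population's filtrate on ancestor-seeded 0.7% agar. Investigate negative populations with PCR.

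Finally, infect the ancestor with evolved phage, since a phage tolerated by its own hosts may still harm the original strain.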